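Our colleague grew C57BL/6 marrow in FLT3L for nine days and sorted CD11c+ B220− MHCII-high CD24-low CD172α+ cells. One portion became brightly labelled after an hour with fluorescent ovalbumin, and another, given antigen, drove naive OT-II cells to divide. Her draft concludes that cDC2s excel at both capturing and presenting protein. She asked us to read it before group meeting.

The two results probably come from different cells. Half or more of this gate can be CD115+ CX3CR1+ DC-lineage precursors, which capture protein avidly but prime poorly. They would supply much of the fluorescence while cDC2s supply the priming. Neither high MHCII nor Zbtb46 settles the matter, because precursors express both.

She should repeat the sort with CD115, CX3CR1 and CD83 added, keeping cells cold to preserve CD115. Within her existing gate on live singlets, she should use fluorescence-minus-one controls to collect CD115− CX3CR1− cDC2s, with double-positive cells as a comparator. CD83 then separates mature from immature cDC2s.

Uptake should be read per subset after one hour at 37°C and 4°C. For priming, she should pulse the culture with 100 µg/mL ovalbumin for 30 minutes, wash, sort, and titrate each subset against 25,000 naive OT-II cells for three to five days. Survival needs tracking because precursors fare badly in co-culture.

She can expect modest uptake and strong priming from cDC2s. Meanwhile, her draft should say "cDC2-gated cells".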